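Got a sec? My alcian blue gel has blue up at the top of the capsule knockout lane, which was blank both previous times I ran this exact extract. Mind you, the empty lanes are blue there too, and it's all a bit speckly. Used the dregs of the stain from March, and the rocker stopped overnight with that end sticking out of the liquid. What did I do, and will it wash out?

It sounds like stain dried onto the exposed end, with precipitate from the old dregs adding the speckles. Since the empty lanes are blue too, there's no reason to think your knockout is making capsule.

It may fade, but dried alcian blue often won't shift completely. Rock the gel fully submerged in your usual destain, or 40% ethanol with 5% acetic acid, with several changes over a few hours or overnight. A gentle wipe with a wet glove can lift surface specks.

If you need a figure, or your capsule runs in that region, rerun it beside wild type. Use fresh, filtered stain in a lidded box, deep enough to cover the gel even if the rocker stops at full tilt.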